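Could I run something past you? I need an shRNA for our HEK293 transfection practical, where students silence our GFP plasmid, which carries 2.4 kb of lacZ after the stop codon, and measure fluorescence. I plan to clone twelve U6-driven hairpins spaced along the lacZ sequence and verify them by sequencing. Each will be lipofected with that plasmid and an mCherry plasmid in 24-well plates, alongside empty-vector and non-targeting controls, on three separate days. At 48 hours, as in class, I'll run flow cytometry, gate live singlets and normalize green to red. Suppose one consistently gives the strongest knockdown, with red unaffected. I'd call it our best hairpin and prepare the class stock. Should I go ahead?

My first question is whether hairpins against lacZ can silence GFP at all. With lacZ between the stop codon and the polyadenylation signal, it forms part of the same messenger RNA, so cleavage there should destabilize the whole transcript. Translation of the target is unnecessary. If lacZ lay outside the transcript, I would not expect the consistent, green-specific knockdown you describe.

Next I wonder how a winner could pass these controls and still mislead. A long artificial 3' untranslated region may alter transcript stability, folding and site accessibility, and cryptic splicing or early polyadenylation could remove some targets. The ranking might therefore transfer poorly to a normal lacZ message. But your students will silence this very plasmid, in the same cells and at the same time point. Any such quirks belong to the system you want to optimize, and the screen already includes them.

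Could the green-to-red ratio fall for the wrong reason? Toxicity, poor delivery or competition for expression machinery should generally affect red too, and red is unchanged. That also argues against the ratio falling through a rise in its denominator. The non-targeting hairpin covers the general burden of U6 expression. Sequence-specific effects on cellular genes remain possible, but they are unlikely to mimic strong reporter-specific silencing, and the practical draws no conclusions about those genes.

GFP's stability could also blunt the apparent knockdown, since protein made before the hairpin takes effect will linger. However, cotransfection limits that head start, and your 48-hour measurement captures exactly what the class will see. A close runner-up might be equally good, which would cost you nothing.

I would go ahead as planned and prepare the stock. I am confident that the risk of choosing an unsuitable hairpin is low, with "best" meaning the strongest of these twelve against this reporter under your class conditions.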